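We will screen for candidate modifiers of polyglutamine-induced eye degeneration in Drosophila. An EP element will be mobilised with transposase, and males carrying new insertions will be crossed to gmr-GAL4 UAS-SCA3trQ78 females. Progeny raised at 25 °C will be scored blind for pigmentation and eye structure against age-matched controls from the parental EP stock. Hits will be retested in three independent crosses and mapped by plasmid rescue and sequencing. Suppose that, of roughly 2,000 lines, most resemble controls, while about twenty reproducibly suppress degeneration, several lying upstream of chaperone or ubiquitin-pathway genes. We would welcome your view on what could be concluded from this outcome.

I picture a cell in the larval eye disc as the morphogenetic furrow passes. GAL4 appears and switches on both the polyglutamine protein and whichever gene lies downstream of the EP element. Over the following days, through pupal development, the cell accumulates misfolded protein while also making the candidate modifier. The two overlap in time and place, and the adult eye records how well the cell coped.

My first concern is that the EP element's binding sites compete for GAL4, so the cell simply makes less toxic protein. But the parental EP controls carry the same sites, as do the roughly 1,980 lines that mostly look unchanged. Competition strong enough to rescue the eye would appear throughout the screen, so it cannot reasonably explain twenty reproducible hits.

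I also wonder whether a particular overexpressed gene could dampen the gmr promoter or GAL4 activity. That cell would look healthy because it faced a smaller insult. This is plausible for a few hits, especially transcriptional regulators, but it is a less natural explanation for several chaperone and ubiquitin-pathway genes, whose products can act directly on misfolded protein. Measuring transgene RNA or an unrelated UAS reporter would sort those out.

I would conclude that the screen has identified about twenty reproducible suppressor insertions, roughly 1% of lines, and that the nearby genes are credible candidate modifiers. The chaperone and ubiquitin-pathway hits support the idea that protein folding and clearance capacity limits toxicity in this eye model. They do not yet establish the mechanism or a role at normal expression levels, and negative lines do not exclude their neighbouring genes. I would next confirm insertion orientation and GAL4-dependent expression, reproduce suppression with independent UAS-cDNA lines, and check retinal sections and polyglutamine protein levels.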